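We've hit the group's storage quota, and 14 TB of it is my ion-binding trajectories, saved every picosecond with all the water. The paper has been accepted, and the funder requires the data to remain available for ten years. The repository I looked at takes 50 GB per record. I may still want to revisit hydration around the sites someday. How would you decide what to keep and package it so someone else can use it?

Keep what reproduces the paper, plus a thinned solvated set for future questions. Funders generally require the data supporting the findings rather than every frame, but get that confirmed in writing before deleting anything.

I'd deposit three linked records. The first holds inputs, topologies, force field files, starting and final structures, software versions, scripts and the numbers behind each figure. Include any bias files and frame weights, since biased trajectories are of little use without them. The second holds solute and ions every 10 to 20 ps, about 14 to 28 GB if they make up 2% of your atoms. The third holds whole systems every nanosecond, about 14 GB. Use compressed XTC, with a matching structure for each atom selection.

Those snapshots preserve average hydration in well-populated states but lose water dynamics. Calculate coordination numbers and, for unbiased runs, residence times now, and keep a few solvated nanoseconds per site at 1 ps. Ask about institutional tape as well, which may take the originals, or at least a 100 ps copy at 140 GB.

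Add a README mapping files to figures, checksums and a licence, and put the DOI into your proofs. Delete the originals only after a colleague has downloaded the deposit and regenerated a figure without your help.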